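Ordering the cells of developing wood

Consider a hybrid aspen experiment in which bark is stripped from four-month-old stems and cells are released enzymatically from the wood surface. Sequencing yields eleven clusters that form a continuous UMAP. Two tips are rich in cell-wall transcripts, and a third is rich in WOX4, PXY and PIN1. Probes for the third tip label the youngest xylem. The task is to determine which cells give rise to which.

Identify the ray, vessel and fiber clusters against microdissected references before assigning any direction. The third tip looks like an origin, but stripping bark removes most initials, and differentiating rays can then lead in cambial markers. Because rays traverse young xylem, probes can appear to confirm a backward lineage.

1. Collect three replicates per cell type by laser, each about 1.6 square millimeters of 16-micrometer cryosections. Use transverse sections for fibers and tangential sections for pitted vessels. Cut rays only from the center of tangential sections, since they overlap fibers near the edges.
2. Sequence the references and correlate them with each cluster across all genes.
3. Count shared genes enriched at least twofold at adjusted P below 0.05, and name clusters where counts and correlations agree.
4. Search the remaining clusters for separate ray and fusiform origins with peak meristem expression. A continuous UMAP can conceal both lineages.

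Laboratories have obtained mixed results, so test your proposed order against expression in serial tangential sections. Without lineage tracing, it remains a hypothesis.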